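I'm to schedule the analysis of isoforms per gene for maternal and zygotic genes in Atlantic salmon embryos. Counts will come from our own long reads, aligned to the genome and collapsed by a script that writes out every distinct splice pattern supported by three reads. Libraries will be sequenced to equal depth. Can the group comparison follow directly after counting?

These are software-generated counts, which can mislead when the software keeps only a fixed number per item. Larger values then collapse onto that number, and differences between groups tend to shrink. This is probably why Ensembl's release 112 salmon annotation stops at ten transcripts per gene, and why its tens need separate handling as "ten or more".

But that requires a per-gene limit somewhere between the evidence and the table. Our counts don't pass through that annotation, and our script writes out an eleventh supported isoform just as it does a second. Ten will mean ten detected.

I'll schedule the comparison straight after counting, with full histograms, means that include the highest counts, and one permutation Wilcoxon test stratified by expression.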